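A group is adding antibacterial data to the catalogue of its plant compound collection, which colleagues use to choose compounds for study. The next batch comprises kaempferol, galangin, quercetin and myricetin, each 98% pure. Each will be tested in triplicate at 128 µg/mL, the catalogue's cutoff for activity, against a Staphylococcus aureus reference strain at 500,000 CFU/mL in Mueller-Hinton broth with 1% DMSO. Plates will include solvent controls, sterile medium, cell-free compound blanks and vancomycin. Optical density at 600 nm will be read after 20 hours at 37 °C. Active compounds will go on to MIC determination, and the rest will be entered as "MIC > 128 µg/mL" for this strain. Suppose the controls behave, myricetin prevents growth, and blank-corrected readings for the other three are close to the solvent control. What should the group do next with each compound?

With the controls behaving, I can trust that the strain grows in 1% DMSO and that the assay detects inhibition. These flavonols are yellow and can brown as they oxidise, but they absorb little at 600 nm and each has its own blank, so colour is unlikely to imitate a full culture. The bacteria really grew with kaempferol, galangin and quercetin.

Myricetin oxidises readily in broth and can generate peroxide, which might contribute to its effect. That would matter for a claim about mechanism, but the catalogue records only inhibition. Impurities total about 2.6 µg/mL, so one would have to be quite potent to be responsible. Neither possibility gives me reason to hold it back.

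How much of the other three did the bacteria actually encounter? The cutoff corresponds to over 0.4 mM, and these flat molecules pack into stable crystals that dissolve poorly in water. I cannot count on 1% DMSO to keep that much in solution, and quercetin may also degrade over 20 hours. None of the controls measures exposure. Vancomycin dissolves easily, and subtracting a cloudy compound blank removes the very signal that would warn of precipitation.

Measuring exposure would not settle the entries, though, because of a behaviour that has come to light only through experiments on such compounds, and on sparse evidence so far. Certain flavonols inhibit S. aureus at moderate concentrations, while cultures given a few times more catch up with the controls by the next morning. Why this happens is uncertain, and findings vary among laboratories even for one compound. I cannot assume that it is happening here, but wells at 128 µg/mL alone cannot exclude it. A compound with an MIC of 32 or 64 µg/mL could be listed as inactive despite meeting the catalogue's cutoff.

The way to find out is to dilute. I would test each of the four at 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL, keeping DMSO constant and scoring each concentration separately. Given the doubt about dissolution, I would examine the raw blank at each dose and flag any cloudiness, listing concentrations as amounts added. Any reversal should be repeated with hourly readings for 24 hours, which would distinguish a pipetting error from inhibition that fades. Myricetin thus proceeds as planned, and the other three get no MIC entry until their full series have been read.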